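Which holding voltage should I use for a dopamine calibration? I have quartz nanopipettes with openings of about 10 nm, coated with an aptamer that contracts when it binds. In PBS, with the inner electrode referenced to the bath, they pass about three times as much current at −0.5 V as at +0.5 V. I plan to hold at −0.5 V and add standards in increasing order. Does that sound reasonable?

Best answer: Use +0.5 V, your low-current branch. Contraction concentrates the DNA's charge, strengthening rectification, so the large current grows and the small one shrinks. The tighter layer is also thought to slow ions, which reduces both currents. These effects roughly cancel at −0.5 V, where a working sensor can look dead, but they add at +0.5 V.

Plot (I − I0)/I0 there, with I0 measured in blank PBS, and expect dopamine to lower it. Cancellation isn't always exact, so save a full sweep for each standard and compare polarities.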